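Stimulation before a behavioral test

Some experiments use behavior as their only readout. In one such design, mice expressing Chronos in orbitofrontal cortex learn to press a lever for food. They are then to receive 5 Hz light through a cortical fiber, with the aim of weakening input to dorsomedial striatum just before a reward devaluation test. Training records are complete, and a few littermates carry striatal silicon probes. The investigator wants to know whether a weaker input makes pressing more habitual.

First confirm, in the awake mice with probes, that the light changes the evoked response. Otherwise, unchanged pressing could simply mean that the pathway was never weakened.

Low-frequency depression is an expectation drawn from slices, and it carries over to only some awake preparations. Here, both 5 Hz and theta-burst are likely to leave responses near control levels, whereas sustained 60 Hz should depress them strongly. Support for this is narrow and findings vary among laboratories, so let your recordings decide.

Compare 15 minutes at 5 Hz, five minutes at 60 Hz, and theta-burst (ten repeats of ten bursts at about 10 Hz, each containing four pulses at 50 Hz). Include time-matched animals given test pulses alone, since responses drift, and implant more mice if necessary. Find a power that evokes reliable responses, usually 8–30 mW, then apply 15 ms pulses at 0.2 Hz for half an hour before and after induction.

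At each probe site, measure peak-to-peak amplitude in the 100 ms following the pulse. Accept sites whose baseline values significantly exceed those from the preceding 100 ms. Convert one-minute bins to 100 × amplitude / mean baseline amplitude, and take the stimulated change minus the control change. Neighboring sites share much of their signal, so reduce them to one average per mouse before computing the confidence interval.

Use the probes to verify evoked spiking. If responses stay flat, establish that they can move, using the 60 Hz group for depression or intraperitoneal cocaine at 20 mg/kg for acute enhancement.

Then run the behavioral test with the protocol that worked, within the period over which you confirmed its effect. Measure locomotion, because 60 Hz raises speed during delivery and lowers it afterward, which could affect pressing. Describe the manipulation as reducing the evoked response, since field recordings cannot distinguish weaker synapses from a less excitable cortex.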